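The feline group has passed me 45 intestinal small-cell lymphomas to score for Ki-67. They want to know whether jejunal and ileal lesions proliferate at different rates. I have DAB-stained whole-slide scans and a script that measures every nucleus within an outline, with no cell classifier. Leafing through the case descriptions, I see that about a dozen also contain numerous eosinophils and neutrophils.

Those granulocytes might stain faintly and nonspecifically, as they can in canine mast cell tumours. In a slow-growing lymphoma, that could inflate both the percentage and the density of positives. I cannot assume this carries over to cats, so I will inspect them first.

If they are tan, I will grade nuclei by intensity, set a strong threshold that excludes granulocytes but keeps clearly labelled tumour nuclei, and report strong nuclei per mm² of tumour. I will keep percent positive and reanalyse without heavily inflamed cases. Only double labelling could establish which cells I am counting.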